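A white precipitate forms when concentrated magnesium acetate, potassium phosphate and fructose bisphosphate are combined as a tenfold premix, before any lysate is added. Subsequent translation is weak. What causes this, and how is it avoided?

The precipitate is almost certainly magnesium phosphate, possibly with some magnesium potassium phosphate and trapped fructose bisphosphate (FBP). A tenfold premix raises both magnesium and phosphate tenfold, taking them well past their solubility at neutral or alkaline pH. Translation is then weak because it has a narrow magnesium optimum, and some of the phosphate needed for glycolysis has been lost too.

The remedy is to keep magnesium out of the premix:

1. Discard the cloudy batch, since neither the suspension nor its supernatant gives a reliable dose. Heating will not help and can degrade FBP.

2. Keep magnesium acetate as a separate stock, for example 100 mM. Make the tenfold premix from phosphate and FBP, adjust it to about pH 7.0 to 7.4, and freeze it in small aliquots. Use a sodium or potassium salt of FBP, because calcium and barium also precipitate phosphate.

3. Assemble reactions with water, buffer and potassium salt first, followed by nucleotides, amino acids and premix. Add magnesium while mixing, then add the lysate promptly. A master mix awaiting lysate can still be about twice its final strength, so it should not stand for long.

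4. Titrate magnesium again in 1 mM steps, extending several millimolar above the original level, because FBP, phosphate and nucleotides bind it even in clear solution. Any optimum found with the cloudy premix is unreliable.

To confirm the cause, combine the three ingredients in pairs at their premix concentrations and leave them for 30 minutes. Magnesium with phosphate should turn cloudy. Cloudiness in phosphate with FBP instead points to calcium or barium in the FBP.

If a haze appears even at working strength, check that the pH is no higher than about 7.5 and reduce phosphate to 5 to 10 mM. If everything stays clear but translation is still weak, run a creatine phosphate and creatine kinase control to distinguish poor glycolytic ATP supply from poor lysate or mRNA.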